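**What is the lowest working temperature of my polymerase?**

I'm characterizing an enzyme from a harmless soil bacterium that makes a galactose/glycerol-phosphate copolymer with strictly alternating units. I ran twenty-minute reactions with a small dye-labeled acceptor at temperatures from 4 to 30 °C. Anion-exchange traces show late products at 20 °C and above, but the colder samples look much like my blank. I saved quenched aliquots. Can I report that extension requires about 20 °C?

**Best answer:** You may have found the temperature at which chains grow long enough for the column to notice. Each galactose decreases a short chain's retention, roughly undoing the increase from glycerol-phosphate. A chilled enzyme could add five repeats and still give a trace resembling your blank.

Put those aliquots on a 25% polyacrylamide gel after adding an equal volume of 2 M sucrose. Include starting acceptor, a warm reaction, single-donor reactions, and controls lacking enzyme or acceptor. Photograph the dye's fluorescence, then develop with Alcian blue and silver, remembering that very small products may stain poorly. If a cold sample has an acceptor-dependent ladder or smear distinguishable from starting material and single transfers, extension occurred at that temperature.

This behavior has been established for just one polymer family and column type. Check your own gel and column with short standards made one transfer at a time before trusting a negative. Then report the lowest temperature giving detectable extension within twenty minutes, and use the HPLC traces to describe the longer products.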